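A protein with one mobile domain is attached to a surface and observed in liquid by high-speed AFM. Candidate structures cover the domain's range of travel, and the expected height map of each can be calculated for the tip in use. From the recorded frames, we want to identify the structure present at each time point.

Every scan line is measured at a different instant. Thus line j equals line j of Render(state, pose + jitterⱼ). Static templates assume zero jitter, so matching absorbs the uneven outline by altering state or pose. Since edge pixels can outweigh the domain, wrong states can win despite an exact tip and constrained tilt.

It follows that we should simulate that equation, drawing ample jitter anew per line, and train a network to return the state and jitter-free image. Orientation is fitted to that image afterward, with the state fixed. Evidence is mostly simulated, so cross-check real populations independently.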